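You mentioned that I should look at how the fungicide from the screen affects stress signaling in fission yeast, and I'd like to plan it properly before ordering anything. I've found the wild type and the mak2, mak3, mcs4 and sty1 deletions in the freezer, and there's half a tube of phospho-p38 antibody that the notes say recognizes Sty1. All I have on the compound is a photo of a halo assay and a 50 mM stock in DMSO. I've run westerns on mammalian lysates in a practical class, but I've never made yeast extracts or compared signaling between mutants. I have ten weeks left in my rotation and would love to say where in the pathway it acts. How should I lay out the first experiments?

First establish whether the compound activates Sty1 in wild type, then ask which deletions prevent that. Ten weeks is enough.

1. In weeks 1 and 2, verify the strains by PCR and measure growth in YES at 30 °C with 0.1 to 100 µM compound and matched DMSO. Resistant mutants would suggest that killing requires the pathway, though they may still signal.
2. Meanwhile, practice blots on wild type and the sty1 deletion, with and without 1 mM peroxide for ten minutes. Collect 10 mL at OD600 0.5 by rapid filtration, since centrifuging live cells activates Sty1, and bead-beat in cold 20% TCA. Neutralize the pellet in sample buffer, block with BSA, and look near 40 kDa.
3. In weeks 3 and 4, treat wild type near its IC90 (90% growth inhibition) for 0, 5, 15, 30 and 60 minutes. If nothing happens even at higher doses, test whether pretreatment blocks the peroxide response.
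4. In weeks 5 to 8, compare all strains at the peak time in three independent experiments, including peroxide and 0.6 M KCl controls. Use DMSO alone and about 1, 10 and 100 times the wild-type IC90, as solubility and solvent allow. Excess drug may bypass a sensor, so judge dependence at the lowest doses that clearly activate wild type.

Losing the response in mak2 or mak3, with KCl still working, implicates those sensors. Loss only in mcs4 suggests another input, although that deletion weakens signaling generally. Persistence in all three, even at low doses, points downstream or to a parallel route. This locates the requirement without proving a direct target.

Order just a loading control antibody and any missing extraction supplies initially.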